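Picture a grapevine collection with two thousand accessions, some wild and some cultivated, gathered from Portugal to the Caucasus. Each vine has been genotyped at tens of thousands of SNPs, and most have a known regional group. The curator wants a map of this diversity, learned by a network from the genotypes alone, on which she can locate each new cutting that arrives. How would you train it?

Nearly everyone starts by hiding markers. You make two partly hidden copies of a vine and teach the network that they belong together, away from other vines. It feels safe because you never tell a lie.

But look at what remains visible. Every call is perfectly correct, so the network may simply learn that vine's fingerprint. That explanation is untested, but the cost can be large: think of about four times the classification error on new samples. Hiding almost everything doesn't cure it.

So tell some lies. Whenever you make a copy, choose a probability uniformly between zero and 0.99, and move each genotype by one allele with that probability. Zero becomes one, two becomes one, and one goes up or down with equal chance. Leave no sign of which calls moved. Is that much change biologically realistic? No, and it needn't be. Afterward, you can hide some markers as an extra.

This advice rests on little evidence, and grapes could behave differently. Train with each kind of damage, then see how often a withheld vine's three nearest training neighbors give its correct region.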